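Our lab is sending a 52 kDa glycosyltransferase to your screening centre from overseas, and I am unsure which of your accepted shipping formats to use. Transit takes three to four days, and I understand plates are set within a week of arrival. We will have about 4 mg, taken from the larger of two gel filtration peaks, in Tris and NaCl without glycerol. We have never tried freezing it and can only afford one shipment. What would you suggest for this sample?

I would send it as flash-frozen aliquots on dry ice, provided it passes a small freezing test first. With transit and the queue, unfrozen protein could be eleven days old at setup, or older after a customs delay, whereas frozen protein can wait until the day.

The test costs about 0.3 mg. Concentrate a little to your screening concentration, typically 10 mg/mL, and divide it three ways. Freeze one portion as it is in a thin-walled PCR tube in liquid nitrogen, freeze another with 5 to 10% glycerol, and keep the third at 4 °C. Thaw quickly in your hand, spin, and compare soluble concentration and gel filtration profile with the unfrozen portion. Look for at least 90% recovery, no new void peak and no shift towards your second peak, and check activity if you can.

If your smaller peak is another oligomeric state of the same protein, rather than aggregate or a contaminant, send it separately for the same screens, since either might be the one that crystallises. Such states can slowly interconvert, so rerun a little of each after one and three days at 4 °C. If they do, freeze your shipment straight after a fresh separation. If the smaller peak is a scarce dimer, holding some protein at several mg/mL at 4 °C for a few days before that run may yield more.

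If the protein survives freezing without glycerol, freeze the rest promptly that way in 30 to 50 µL aliquots. If it needs glycerol, use it, since that much rarely hinders screening. If both fail, ship it liquid with 4 °C packs, insulated from anything frozen, after checking that it holds up in the fridge for about two weeks. In that case, ideally send a fresh prep and arrange a setup date beforehand, with gel filtration just before setup if the peaks interconvert. If it tends to precipitate, send it dilute and ask about concentration on arrival.

For dry ice, use a thick insulated box with enough for a week, around 10 kg, and a courier that will replenish it. Seal the tubes inside a gas-tight foil pouch, because carbon dioxide can enter and acidify the sample, and ask for them to spend a few days at −80 °C out of the dry ice before thawing. Dispatch on a Monday with customs papers complete, enclose about 10 mL of matching buffer and your gel filtration trace, and keep an aliquot at home for comparison.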